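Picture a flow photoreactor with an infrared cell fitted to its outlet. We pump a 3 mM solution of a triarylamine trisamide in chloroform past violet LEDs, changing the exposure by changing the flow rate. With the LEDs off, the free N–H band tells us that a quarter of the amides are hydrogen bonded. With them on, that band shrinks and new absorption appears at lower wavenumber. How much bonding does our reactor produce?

We can only set a ceiling. Light oxidises this compound, and a few percent of radical cations can alter the spectra of several times as many molecules, apparently through mixed-valence association. These species deplete free N–H and absorb near 3200 and 1566 cm⁻¹, so red shifts alone prove no assembly. Calculate one minus the ratio of the free N–H area to its fully dissociated value, and write "at most" before it. Claim assembly only if the stack bands at 3290 and 1655 cm⁻¹ outgrow those in a matched unlit run and prompt scattering measurements agree.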